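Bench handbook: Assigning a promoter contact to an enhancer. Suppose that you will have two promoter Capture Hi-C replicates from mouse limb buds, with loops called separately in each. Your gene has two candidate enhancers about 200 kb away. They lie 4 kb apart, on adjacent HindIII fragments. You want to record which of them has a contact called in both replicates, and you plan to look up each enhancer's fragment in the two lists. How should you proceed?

1. Establish the resolution that the question needs. In genome-wide comparisons, exact matching understates reproducibility, as peaks often recur on nearby fragments. Those comparisons can benefit from a tolerance, checked against your own shuffled calls because results vary by lab. Here the candidates are 4 kb apart, so a 20 kb window would let a call at either enhancer count for the other.
2. Look up the bait and each enhancer by fragment ID, as planned. Do not substitute ChiCMaxima's zero distance, which includes adjacent fragments and would merge these two.
3. Count a contact as replicated only if the same fragment is called in both libraries. Whether or not neighbouring calls represent a single loop, they cannot tell you which enhancer is involved.
4. If one library calls the first fragment and the other calls the second, enter the assignment as unresolved. A missing call does not establish a missing contact.
5. Record each enhancer whose own fragment is called in both libraries as supported, and take it forward for follow-up.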